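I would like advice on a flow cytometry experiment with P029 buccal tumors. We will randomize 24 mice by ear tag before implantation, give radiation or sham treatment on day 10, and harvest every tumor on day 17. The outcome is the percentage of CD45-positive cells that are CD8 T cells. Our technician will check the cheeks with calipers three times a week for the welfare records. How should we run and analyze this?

Your design can go ahead as written. Cheek calipers cause trouble when their readings decide enrollment, balance groups or supply the denominator for fold-change. In irradiated P029 tumors tracked by one person who sees the earlier numbers, a reading around 100 mm³ often corresponds to hardly any tumor on CT. Your mice, however, are allocated before they have tumors, and the calendar sets both treatment and harvest. No caliper value enters your comparison.

1. Generate the random allocation from the ear tag list and keep it from whoever performs the injections. Spread both treatments across cages where you can.
2. Implant all mice from the same cell preparation, mixing the order of the groups.
3. Treat on day 10 as assigned, giving the sham mice the same anesthesia and handling.
4. Continue the welfare checks, including body weight and ability to eat, and follow your approved humane endpoints. Record any early removal with its reason.
5. Harvest on day 17 in mixed order under coded labels. Trim the tumors consistently and keep lymph nodes out of the samples. Note any mouse with no recoverable tumor.
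6. Digest and stain all samples alike, using a viability dye and the usual compensation and gating controls.
7. Gate live, single, CD45-positive cells while the samples are still coded, then calculate 100 × CD8 T cells / CD45-positive cells for each mouse.
8. Compare the groups with the mouse as the unit, reporting the difference, its confidence interval and the number of missing samples in each arm.

This question needs neither baseline scans nor a validation of the calipers. Keep the ear tag randomization and the fixed harvest day, and proceed.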